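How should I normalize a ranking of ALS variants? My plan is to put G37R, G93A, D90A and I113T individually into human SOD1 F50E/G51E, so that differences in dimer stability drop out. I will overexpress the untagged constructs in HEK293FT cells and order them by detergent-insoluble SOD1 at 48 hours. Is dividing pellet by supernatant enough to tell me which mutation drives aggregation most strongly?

Every one of your constructs carries F50E/G51E, which by itself is about as insoluble as A4V under those conditions. Even a harmless substitution could therefore look like a strong aggregator. If losing the dimer is what causes this, choosing different interface mutations might bring the same trouble.

The ratio is fine, but first obtain it for plain untagged F50E/G51E, wild type and ordinary A4V, each expressed separately. Do three repeats with your own DNA dose, detergent and harvest time. Don't screen the backbone by fluorescence, since fusions of the human monomer look soluble despite the untagged protein's behavior.

You can try reducing expression, though only another fractionation will tell you whether that has helped. If the backbone stays high, compare each variant directly with it at 24 and 48 hours, and don't subtract it as a constant. Any later claim that another mutant recruits this backbone would also need evidence of association beyond the pellet.

Hold off cloning the panel until those controls are done, and rank in the normal background if the backbone leaves no room to see differences.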